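A glow throughout the chloroplast's fluid suggests that a tagged protein lives there. Yet in leaf cells held in the dark, it may be a membrane protein whose last transport step has stalled, probably because that step needs energy from light. Evidence that something is expressed says little about whether it has been delivered.

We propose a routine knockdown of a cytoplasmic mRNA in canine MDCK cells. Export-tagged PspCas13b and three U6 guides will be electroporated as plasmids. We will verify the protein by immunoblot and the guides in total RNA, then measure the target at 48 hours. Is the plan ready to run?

Both checks establish only manufacture, so a component detained in the wrong compartment would pass them and still underperform.

- The tagged leaf protein matches the guide.
- The chloroplast fluid matches the nucleus.
- The unreached membrane matches the cytoplasm.
- The mistaken address matches a spacer unjustly rated as poor.

In human cells, U6 guides are mostly retained in the nucleus, limiting even exported Cas13b. For dog cells this is a suspicion, so add a comparison first.

The fix lies in the vector, since lighting has no counterpart here. For capped, exported guides, clone each spacer and repeat behind the human U1 promoter and an adenosine. Exclude the Sm site and stem-loop 4, but include the native downstream region and 3′ box. Test U1 beside U6, each with its own non-targeting control. Deeper knockdown with U1 would justify switching.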